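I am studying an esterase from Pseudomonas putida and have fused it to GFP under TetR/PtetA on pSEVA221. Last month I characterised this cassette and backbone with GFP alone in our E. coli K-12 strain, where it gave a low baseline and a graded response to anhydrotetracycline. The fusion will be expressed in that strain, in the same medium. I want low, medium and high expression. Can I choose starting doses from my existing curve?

Best answer: Yes. Choose one dose near the bottom of the rise, one near the midpoint and one at the plateau.

Borrowing a curve becomes risky when the plasmid changes host. A TetR/PtetA cassette that is tight in E. coli can be almost fully on without inducer inside P. putida, even at low copy number. Evidence for that is limited, and other Tet designs work there, so anyone making that move should check their own construct with and without inducer. In your experiment, however, only the esterase gene comes from P. putida. The switch will operate in the very E. coli strain where you measured it.

Go ahead as usual. Split an exponential culture among your three doses and a tube without inducer, and grow empty-vector cells alongside. Sample at the time you used for the original curve. Subtract the empty-vector median fluorescence from each sample, then divide each induced value by the uninduced one. The fusion may fold or turn over differently from free GFP, so adjust the doses if the three levels fall too close together.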